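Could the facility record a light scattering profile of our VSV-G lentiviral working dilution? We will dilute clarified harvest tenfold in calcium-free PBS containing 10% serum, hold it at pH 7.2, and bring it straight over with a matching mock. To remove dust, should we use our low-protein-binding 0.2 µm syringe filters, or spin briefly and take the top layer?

Reply: Most people worry about adsorption to the membrane, but your low-binding filters make that a minor concern.

The larger question is whether each object is one unit, because groups treated as individuals give misleading sizes and counts. Neural analyses similarly undercount encoded variables, probably in part because related response groups merge. In calcium-free buffer below pH 7.4, this vector groups when serum protein per virion is scarce. Purified stock in plain PBS forms 400–500 nm clusters, and filtering it would remove much of what you wanted to measure.

Your tenfold dilution into 10% serum provides abundant protein per virion, which disperses the vector, and dispersed vector keeps its signal through these pores. Use the filters, which remove dust more reproducibly than a brief spin. Treat the mock identically, and expect particles around 60–100 nm, overlapping those from serum, with free protein near 10 nm.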